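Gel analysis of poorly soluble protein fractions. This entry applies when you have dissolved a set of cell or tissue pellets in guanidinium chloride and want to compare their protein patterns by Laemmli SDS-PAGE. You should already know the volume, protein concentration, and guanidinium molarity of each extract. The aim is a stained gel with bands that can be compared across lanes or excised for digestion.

These extracts can usually go on the gel without cleanup. Simply running them straight through is unreliable, because guanidinium precipitates dodecyl sulfate and disturbs stacking. Salt matching and a correctly timed flush matter most.

1. Set every sample to about 3 M guanidinium, since unequal salt makes adjacent lanes migrate differently. For volume V at molarity C, add V(3 − C)/5 of 8 M stock if C is below 3, or V(C/3 − 1) of water if it is above. Use the new volumes when calculating protein loads.
2. Combine four volumes of sample with one of 5× Laemmli buffer, giving roughly 2.4 M guanidinium. Boil and load without delay so that less solid forms in the tube.
3. Start at 80 V. Continue until precipitate has formed in the wells and the dye front has passed into the stacking gel. The precipitate is expected, and enough SDS-coated protein probably enters the gel while it stays behind. Flushing before both signs appear risks washing out the sample.
4. Turn the power off and flush each well to remove the blockage. Replace the running buffer in the gel compartment to remove excess salt.
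5. Complete the run at your usual settings, and stain with Coomassie or silver.
6. Look for uniform lane widths and distinct bands at all sizes. For distorted lanes, recheck salt matching and load a smaller volume. For faint lanes, confirm the protein input and flush a little later. Use ethanol precipitation if trouble continues or the extracts are too dilute.

The procedure rests on little evidence, and neither its recovery nor its performance relative to cleanup is established. For each new sample type, check for losses and mobility shifts by running a known mixture with and without guanidinium in well-separated lanes. Treat 3 M as approximate, and validate before using higher concentrations, other gel chemistries, or absolute quantification.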